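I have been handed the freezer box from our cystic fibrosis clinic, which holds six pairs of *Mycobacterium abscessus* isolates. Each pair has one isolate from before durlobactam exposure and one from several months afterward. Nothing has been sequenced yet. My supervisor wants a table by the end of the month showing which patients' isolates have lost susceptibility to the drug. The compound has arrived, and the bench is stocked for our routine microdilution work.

My first decision is the growth format, because it could determine the whole answer. In this species, durlobactam resistance can be almost invisible in liquid culture. Loss of PonA1 can push the minimum inhibitory concentration (MIC) up more than sixteenfold on agar while leaving it within one dilution in broth. Routine microdilution could give me six apparently stable pairs, however carefully I replicated it. I will use agar dilution for every pair.

I need 48-well plates of Middlebrook 7H10, with durlobactam doubling from 1 mg/L through at least 128 mg/L, and wells without drug to confirm growth. I will bring each culture to an OD600 of 0.05 and place 15 µL on each well. Both members of a pair will go in one run, alongside the type strain, which should come out near 8 mg/L.

The plates will get five days at 37 °C. I should check that this temperature and endpoint work in our hands, and write down my rule for faint films and single colonies before I look. The MIC will be the lowest concentration with no visible growth.

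For the table, I will calculate the later agar MIC divided by the earlier agar MIC. Anything at four or above that holds in a separate experiment goes down as reduced susceptibility. If growth persists in the top well, I will give the ratio as a lower bound.

Then I will sequence the shifted pairs to confirm that each patient kept the same strain, and look for frameshifts or early stops in *ponA1*. Finding the gene intact would not overturn an agar result.

My footnote must say that the cutoff is a working one and that effects on combination therapy and outcomes are unknown. The format difference rests on one laboratory background, so running broth alongside would show whether it holds for our isolates.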